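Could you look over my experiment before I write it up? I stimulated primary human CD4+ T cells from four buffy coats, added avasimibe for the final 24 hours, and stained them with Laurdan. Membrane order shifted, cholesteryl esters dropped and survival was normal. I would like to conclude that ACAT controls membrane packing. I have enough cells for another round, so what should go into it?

Use that round to find out which enzyme is responsible. Besides ACAT, avasimibe suppresses glucosylceramide synthase in activated CD4+ cells. Expect more plasma membrane ceramide and a hexosylceramide drop comparable to that from the synthase inhibitor D-PDMP. Support for this is still slim, and the consequence for membrane order is untested.

Your priority is to repeat the Laurdan staining with four arms: vehicle, avasimibe, pactimibe and eliglustat. Pactimibe blocks ACAT while sparing the synthase, so titrate it to a non-toxic dose giving the ester drop you already see. Eliglustat blocks the synthase selectively, although a knockout would also serve. Don't rely on agreement with D-PDMP, which disturbs lipids through other routes too.

From each arm, measure plasma membrane hexosylceramide and ceramide, alongside esters and free cholesterol. Express hexosylceramide/ceramide relative to the same buffy coat's vehicle value, and look for a consistent decrease.

Your conclusion is supported if pactimibe shifts order without moving sphingolipids and eliglustat leaves order alone. If eliglustat alone copies the shift, favour the synthase. If both copy it, discuss both pathways.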